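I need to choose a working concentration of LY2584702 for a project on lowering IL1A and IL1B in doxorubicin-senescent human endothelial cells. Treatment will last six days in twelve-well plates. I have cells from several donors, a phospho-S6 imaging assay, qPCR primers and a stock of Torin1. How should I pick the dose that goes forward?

Imaging would be quickest, but then I'd be tuning the treatment on one response in order to obtain another. A convenient substrate tells me where a drug becomes active. It needn't tell me how far a more distant output will move, or whether it will move at all.

I could thus hand over an "effective dose" that clears phospho-S6 and leaves the transcripts nearly where they were, and the project would be built on an effect it doesn't have.

RAS-senescent fibroblasts behave just that way, for reasons nobody has pinned down. This compound suppresses their phospho-S6 with only a small drop in IL1A and IL1B, while knocking down either kinase lowers cytokines and mostly spares the marker. That is one model, so in endothelium it's something to check.

I'll run a short dose series around 2 µM, refreshed every two days, and read both phospho-S6 and the transcripts against vehicle from the same induction. Torin1 at 25 nM and combined S6K1/2 knockdown should show whether these transcripts can be lowered. I'll replicate for an assumed 20% fall, or 0.32 cycles, however large the controls' effects are. Only the qPCR will qualify a dose, and I'll warn the team that none may qualify.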